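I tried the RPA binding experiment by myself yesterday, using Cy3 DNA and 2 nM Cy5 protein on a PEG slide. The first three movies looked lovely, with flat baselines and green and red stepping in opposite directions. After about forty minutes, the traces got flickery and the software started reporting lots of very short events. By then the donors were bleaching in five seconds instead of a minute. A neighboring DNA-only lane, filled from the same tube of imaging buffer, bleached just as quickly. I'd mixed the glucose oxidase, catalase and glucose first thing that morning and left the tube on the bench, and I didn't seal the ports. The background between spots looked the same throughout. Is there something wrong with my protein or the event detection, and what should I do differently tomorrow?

The likeliest culprit is spent imaging buffer, since the DNA-only lane bleached just as fast without protein. Glucose oxidase makes gluconic acid whenever air gets in, so hours on the bench and open ports lower the pH and weaken oxygen removal. The software is probably counting dye flicker as binding.

For tomorrow:

- Keep the enzymes on ice and add them just before filling each lane. Typical final amounts are 1 mg/mL glucose oxidase, 0.04 mg/mL catalase and 0.8% glucose.
- Use 50 mM Tris at pH 8 to resist acidification, with 2 mM Trolox to suppress blinking. Dissolve the Trolox tonight, since it works better slightly aged.
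- Seal the ports with tape or grease, and flow in a fresh mix about every 30 minutes.
- Record DNA-only movies at the start and end to compare bleaching.

To confirm, spot any leftover buffer on pH paper, then image a new field in fresh buffer. You should get your minute back. If not, replace the enzyme stocks, starting with catalase. For longer sessions, pyranose oxidase with catalase avoids the acid buildup.

Leave the detection settings alone and exclude the later movies. Your first three are probably usable if their bleaching and dwell times agree, and those opposing steps are a good sign that your protein works.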